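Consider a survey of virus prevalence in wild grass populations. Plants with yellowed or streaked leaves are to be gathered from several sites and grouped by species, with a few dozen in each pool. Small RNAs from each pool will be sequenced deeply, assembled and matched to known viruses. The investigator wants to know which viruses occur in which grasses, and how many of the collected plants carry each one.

Screen every pool by RT-PCR for every virus found in any library, including pools with no matching reads. Deep sequencing of pooled grasses can miss over half of the RT-PCR detections, even where most plants are positive. The likeliest explanation is that some infected plants yield very little viral small RNA. Reads do not follow the share of positive plants, so a strong library sets no detection limit for its neighbours.

Extract plants separately before pooling, and save tissue. Run a positive control and an extraction blank, and sequence the products, since host sequence can give a band of the right size.

What follows depends on the screen. If a pool is negative both ways, record "not detected by either method". If a positive is surprising, re-extract its plants, and treat a band that fails to return as possible contamination. If the positive stands, test each plant and report positives divided by plants tested, with a binomial interval. As these plants are chosen for symptoms, present that fraction as describing the collection only, and do not call it field prevalence.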